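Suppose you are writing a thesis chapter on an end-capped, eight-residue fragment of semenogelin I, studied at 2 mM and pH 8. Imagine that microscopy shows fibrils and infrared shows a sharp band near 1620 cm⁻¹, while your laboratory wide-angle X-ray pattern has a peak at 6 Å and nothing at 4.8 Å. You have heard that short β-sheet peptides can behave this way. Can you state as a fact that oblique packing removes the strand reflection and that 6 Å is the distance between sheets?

Reflections arise from the whole lattice, so strands can sit 4.8 Å apart without producing that peak. Fragments like yours do form β-sheet fibrils with this pattern. The reason, however, is not something you can state as fact.

Oblique packing with sheets stacked 6 Å apart is one possibility, and some alanine-rich peptides do stack at about 5.5 Å. But the strand peak might just be too weak to detect in a dilute, partly disordered sample, with the 6 Å peak coming from another lattice spacing or a coexisting crystalline form. Bundling or thicker fibrils would support altered packing without assigning the peak.

What you can secure is the secondary structure. Exchange trifluoroacetate for chloride, since it obscures amide I, and divide one D₂O preparation between infrared and scattering on the same day, with aggregates in the beam. That matches concentration, acidity, counterion and age. Should the 4.8 Å peak return, suspect that preparation or weak signal hid it.

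With the band and pattern confirmed, write “β-sheet fibrils with no detectable 4.8 Å reflection,” and offer sheet stacking only as a tentative assignment.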